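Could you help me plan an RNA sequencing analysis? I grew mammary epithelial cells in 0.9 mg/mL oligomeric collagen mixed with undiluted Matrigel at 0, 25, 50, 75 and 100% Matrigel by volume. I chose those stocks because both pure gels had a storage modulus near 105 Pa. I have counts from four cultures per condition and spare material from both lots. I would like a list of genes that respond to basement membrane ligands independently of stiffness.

Measure the storage modulus, G′, of your three blends before fitting any genes. The 25% blend will probably match the pure gels, but expect the 50% and 75% blends to be softer than both. Mixing dilutes both networks, and halving collagen lowers its G′ roughly four- to eightfold. Matrigel may also interrupt fibril connections. A regression on Matrigel fraction could therefore put genes that respond to softness on your ligand list.

1. Cast all five compositions at least in triplicate from your original lots. Polymerise them on the rheometer for 30 minutes at 37 °C, then read G′ at 1 Hz and 1% strain. The expected pattern rests on limited evidence, so let these readings locate your dip.

2. Add final collagen concentrations to your sample sheet. Your blends contain 0.68, 0.45 and 0.23 mg/mL.

3. Calculate what dilution alone would give: G′(f) = Gc(1−f)^a + Ge·f^b. Here f is the Matrigel fraction, and Gc and Ge are the pure collagen and Matrigel moduli. Get a and b from log-log fits to each material's dilution series. Provisional exponents of two give about half the pure stiffness at 50%. Readings above the curve suggest reinforcement, and readings below suggest interference. The curve is unvalidated and may overstate softening at 25%.

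4. Examine fibril length and branching by confocal reflection, beside collagen diluted equally with buffer. Pure Matrigel will show no fibrils.

5. Build your candidate list from conditions with matching measured moduli, probably 0% and 25%, where branching should also be similar. Label contrasts involving softened blends as confounded, since ligands, stiffness and connectivity changed together.

6. Confirm candidates in a new series, using a stronger collagen stock to hold its final concentration constant. Measure those gels too, because added Matrigel could now stiffen them.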